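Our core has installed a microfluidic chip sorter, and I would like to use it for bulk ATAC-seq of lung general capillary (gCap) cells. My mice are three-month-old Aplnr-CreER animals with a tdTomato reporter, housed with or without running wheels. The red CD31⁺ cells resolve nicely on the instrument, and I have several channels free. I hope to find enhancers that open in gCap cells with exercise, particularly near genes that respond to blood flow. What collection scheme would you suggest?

Treat the red endothelial population as gCap-enriched, and refine it before making libraries. The driver also labels a minority of arterial and venous cells, whichever reporter or sorter you use. They make up a few percent of labeled cells in tissue, though small vessels may go uncounted and their share after sorting is unknown. An enhancer open only in arteries will give a small peak in your pool, and recovering more arterial cells from runners would make it seem to open with exercise.

Begin with viable single cells, put CD45, EpCAM and Ter119 in a dump channel, and take CD31⁺ tdTomato⁺ events as the parent. Give one free channel to CD157, to reject veins and venules. Give another to CD117 (Kit), and retain the bright cells to cut down arterioles and remaining venules. A CAR4 channel would add little, as aerocytes are scarcely labeled.

These two antibodies are unproven for this purpose, and Kit may vary continuously along the vessel. Set their thresholds on the chip sorter itself with fluorescence-minus-one controls. From both housing groups, collect pilot samples of the parent, the CD157⁻ Kit-high fraction, and everything those gates reject.

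Extract RNA from the pilots, even though your final readout is chromatin. Compare Aplnr and Kit with the arterial marker Gja5 and the venous markers Slc6a2, Amigo2 and Bst1. Make the gates stricter until the arterial and venous signals stop dropping or too few cells remain for tagmentation. Trust Gja5, Slc6a2 and Amigo2 most, since they played no part in selection. Neither the instrument's purity check nor a strong Gpihbp1 signal establishes identity, as labeled venules can pass both. A single-cell pilot would let you count what remains.

Should depletion fail, attribute the peaks to gCap-enriched Aplnr-lineage endothelium, or use a single-cell assay and select gCap cells computationally. Validate afresh if you move to injured lungs, where gCap cells can lose Kit, or old ones, where they can express more Slc6a2 and Vwf themselves.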